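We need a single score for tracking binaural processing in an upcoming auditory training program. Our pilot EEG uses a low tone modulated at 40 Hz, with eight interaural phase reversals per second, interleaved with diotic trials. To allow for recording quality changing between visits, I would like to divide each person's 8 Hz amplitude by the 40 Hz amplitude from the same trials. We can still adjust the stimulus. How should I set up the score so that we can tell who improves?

Dividing by a simultaneous reference is the usual approach, but it assumes the reference is unaffected by what you are measuring. Your reversal response has a fifth harmonic at exactly 40 Hz. It may inflate the denominator, so training could alter both halves of the ratio and mask improvement. Although an isolated reversal can suppress the envelope response, regular reversals tend to leave its measured peak slightly larger.

Change the modulation to 80 Hz before collecting baselines. The harmonics are much weaker there, making the envelope response a safer indicator of quality. Keep that rate for every visit.

Give the diotic trials matching phase jumps, identical in both ears. Average complex spectra over two-second epochs, then compare any dichotic peaks at 72 and 88 Hz with the condition difference at 80 Hz. This check matters because the evidence covers few rates and listeners, and the cause of the increase is unconfirmed.

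For your pilot, inspect 32 and 48 Hz instead. Wherever those neighbors rival the difference, take the reference from diotic trials only. Report the raw 8 Hz amplitude too, alongside nonharmonic noise and rejection rates.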